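A measurement that can't tell a structure from its surroundings credits it with too much. A membrane tension probe, for example, reads high around a cell's outline, probably because the focal plane includes free membrane bending away from the glass. Imaging more cells only reproduces that rim.

Purified photosystems, for their part, carry loose pigment that passes for built-in pigment. If one strain consistently carries more, replicates agree on a false difference. Another gentle gradient is needed to see which spectral features last.

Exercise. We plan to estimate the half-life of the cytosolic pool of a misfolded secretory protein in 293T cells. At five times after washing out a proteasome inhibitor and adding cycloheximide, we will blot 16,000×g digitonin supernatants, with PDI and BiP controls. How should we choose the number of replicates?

Solution. Each point relies on a fraction representing one compartment, and consistent carryover from another won't average away. Transport vesicles supply our rim or loose pigment. Their cargo raises the signal and leaves on its own schedule, so we could precisely measure the wrong half-life.

These supernatants contain vesicles even without PDI or BiP, making each point an upper bound on extracted free protein. First run a pilot with an added 100,000×g spin for 30 minutes at 4°C. Confirm that the vesicle marker ERGIC-53 is removed and that trypsin digests the remaining substrate without detergent. Choose the replicate number from the scatter of these cleared samples, and clear every time point identically.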